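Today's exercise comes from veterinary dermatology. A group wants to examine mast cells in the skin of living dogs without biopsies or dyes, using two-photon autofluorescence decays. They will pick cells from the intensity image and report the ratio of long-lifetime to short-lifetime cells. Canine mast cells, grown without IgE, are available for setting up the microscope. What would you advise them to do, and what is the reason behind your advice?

Tell them to calibrate brightness in the dogs' skin. The reason comes from human forearm imaged at 760 nm, where presumed mast cells with short lifetimes are around 2.5 times brighter than those with long ones. Unsensitized cultures rank the other way, so the dish points to the wrong dim group.

How well do we understand that? The reversal happens, but its cause is unknown. Undercounting is a plausible consequence whose size hasn't been established, and we cannot assume dogs follow the human pattern.

Hence they need a pilot, at an exposure confirmed safe for canine skin. They should find granular cells, including faint ones in collagen gaps, fit two exponentials, and group by amplitude-weighted mean lifetime using their own distribution. Then they compare photon counts at the same depth and power. Does either group reach down to the threshold or background?

If both stay well above, the settings stand. Otherwise they should try more binning or a lower threshold, with no promise of recovery, screen new objects by morphology and lifetime, and report the ratio as setting-dependent if it changes.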